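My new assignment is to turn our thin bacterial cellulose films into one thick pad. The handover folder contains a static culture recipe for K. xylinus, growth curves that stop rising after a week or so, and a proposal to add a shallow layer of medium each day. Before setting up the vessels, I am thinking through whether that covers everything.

Feeding supplies nutrients, but something must also keep the pad from going under. Otherwise, additions of only 1 mm a day can leave me successive films that never join. I will fasten stainless mesh level with the original liquid surface, let the first film grow into it, and only then feed that daily millimetre. I want openings of about 1 mm, because cellulose fails to take hold at roughly 0.2 mm and is harder to recover at 2 mm. That size is approximate, so I will check attachment as growth proceeds.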